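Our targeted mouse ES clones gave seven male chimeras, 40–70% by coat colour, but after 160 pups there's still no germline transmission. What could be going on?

My best bet is aneuploid ES cells, especially trisomy 8, which allows coat contribution but rarely transmission. After 160 pups, stop waiting and check these in order:

1. Test the injected clones and parent by chromosome counts and copy number, including 8, 11 and Y. If abnormal, inject two or three euploid clones.
2. Confirm that your cross can reveal transmission. Agouti 129 cells show against C57BL/6, but black B6 cells in albino hosts need albino mates. Genotype pups if uncertain.
3. Genotype sperm from your best chimeras. If the allele is present, use IVF. If absent despite a normal karyotype, the cells have probably lost germline competence, so inject earlier passages, ideally into eight-cell embryos.

If all clones fail, retarget a low-passage, germline-proven parent or edit zygotes directly.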